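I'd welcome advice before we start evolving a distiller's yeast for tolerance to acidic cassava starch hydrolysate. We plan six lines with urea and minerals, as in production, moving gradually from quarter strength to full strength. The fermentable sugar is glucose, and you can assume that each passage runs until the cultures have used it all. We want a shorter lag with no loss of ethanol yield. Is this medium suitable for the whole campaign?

Yes, passage in the production medium. The time to question a cheap supplement is when the main sugar is consumed last and cultures level off at low density without using it. That happens with xylose-engineered yeast in acidic sulfite liquor, where tolerant lines can take the hexoses and leave nearly all the xylose. Your main sugar is glucose, and every passage finishes it. There is no xylose waiting behind it, so you have no such reason to pay for yeast extract.

Keep the six lines separate and hold them at the production pH. Transfer at a consistent dilution once the glucose is gone, and raise the hydrolysate strength when lag and yield stop improving. Freeze a sample of each line at every step, and keep the glucose check as part of the transfer routine.

At the end, streak out all six and compare isolates with the parent in full-strength hydrolysate, measuring lag, fermentation time and ethanol yield. Use urea and minerals throughout, and take forward the quickest isolate that maintains the yield.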